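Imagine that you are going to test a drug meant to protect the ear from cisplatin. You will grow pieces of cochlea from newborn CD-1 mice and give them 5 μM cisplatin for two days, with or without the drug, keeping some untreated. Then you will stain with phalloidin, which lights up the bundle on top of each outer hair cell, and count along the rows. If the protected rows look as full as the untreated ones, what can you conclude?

Announce full protection at that point and you could be crediting the drug with cells that are no longer whole. In these newborn CD-1 explants, that cisplatin treatment leaves somewhat under one outer hair cell in ten with its bundle in place and no body that we can detect. From above, it passes for a survivor.

So make each cell show you two things. Fix and permeabilize your tissue. Stain the bodies with rabbit anti-myosin VIIa at 1:1000, then Alexa Fluor 488 anti-rabbit antibody at 1:500. Stain the bundles with TRITC phalloidin at 1:1000, and include a nuclear dye. Choose a fixed length at the same cochlear position in each explant. Now focus down from each bundle, and count the cell only when you find its body. If you find no stained body but see a healthy nucleus above the supporting cell layer, try another body marker before writing the cell off.

Above all, use that rule for every group, untreated ones included. You can't just knock a tenth off the totals, because the proportion needn't be the same with your drug present. If half the bundles were gone and you only wanted to know whether damage had occurred, phalloidin would be enough. A claim of full protection depends on the last few cells.

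Yes, there's a question at the back. "Do we actually know why the bundle ends up on its own like that?"

Not for certain. The likeliest explanation is that the body is lost and the bundle stays behind. But some bodies might still be there, having shrunk, moved or stopped taking the stain, so I can't promise that this count is closer to true survival. Either way, a bundle alone doesn't demonstrate an intact cell. For your protection claim, stain both parts and report the cells that have both.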